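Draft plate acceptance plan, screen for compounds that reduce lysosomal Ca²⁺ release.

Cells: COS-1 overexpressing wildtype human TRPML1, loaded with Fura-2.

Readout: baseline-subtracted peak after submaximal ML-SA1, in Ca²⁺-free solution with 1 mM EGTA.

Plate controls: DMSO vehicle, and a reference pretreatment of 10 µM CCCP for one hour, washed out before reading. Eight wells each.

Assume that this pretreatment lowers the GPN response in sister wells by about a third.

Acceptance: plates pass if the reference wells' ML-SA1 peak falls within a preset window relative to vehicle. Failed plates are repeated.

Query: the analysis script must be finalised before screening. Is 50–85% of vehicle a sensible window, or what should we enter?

The proposed window assumes that a one-third fall in the GPN response predicts a similar fall with ML-SA1. GPN gives a rough measure of releasable calcium without requiring TRPML1. A submaximal ML-SA1 peak depends both on that store and on how readily the channel opens.

Extracellular entry through overexpressed surface channels is largely excluded by EGTA. Washout limits optical interference from CCCP, and eight wells should give an adequate mean. Neither measure ensures that the cells have returned to their original state.

During the hour of pretreatment, CCCP depolarises mitochondria and can raise reactive oxygen species. TRPML1 is sensitive to oxidants, so some of the missing lysosomal calcium may have left through channels that were activated by the treatment. If that sensitisation outlasts washout, a submaximal agonist dose will release a larger share of the remaining store, and do so faster. With two thirds of the calcium left, a 1.5-fold increase in fractional release would restore the peak to vehicle level, and anything greater would exceed it. Weakened mitochondrial uptake could also leave more of the released calcium visible to Fura-2. Altered lysosomal pH and a raised baseline might pull the other way, so the GPN figure cannot fix even the direction of the change.

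There is consequently a substantial risk that the reference will read near or above vehicle, although the exact value is unpredictable. Good plates would then fail, and repeating them would reproduce the failure.

Do not enter 50–85%. Replace CCCP as the acceptance reference with a direct TRPML1 antagonist such as ML-SI3, and leave the limits as configurable values in the script. Set them from a few pilot plates at the screening dose of ML-SA1, then lock them before screening begins.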